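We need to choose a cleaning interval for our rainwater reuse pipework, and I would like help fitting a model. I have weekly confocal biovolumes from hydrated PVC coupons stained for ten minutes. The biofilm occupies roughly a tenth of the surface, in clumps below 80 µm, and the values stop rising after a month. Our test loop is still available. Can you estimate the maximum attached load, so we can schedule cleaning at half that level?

Most people would fit a logistic curve immediately, but its ceiling could be a staining artefact. Clumps that label only superficially can hold biovolume steady while cells increase severalfold, which would distort your cleaning interval. Check orthogonal views of your largest clumps for hollow centres. Then repeat the series with divided coupons, imaging one portion and recovering the other's biofilm for intracellular ATP, calculated as total ATP minus ATP in a 0.1 µm filtrate. If clumps appear hollow and ATP per area keeps climbing, base your model and schedule on ATP.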